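## Rescue can lag behind the defect

In competitive index assays of Pseudomonas syringae in bean leaves, plasmid complementation of subtle effector mutants appears later than the defect, even with the native promoter. Expect no detectable rescue at day 4, partial rescue at most at day 7, and much or all of the deficit recovered by day 14. It is therefore unsafe to blame a faulty construct, polarity or a second-site mutation after one early harvest.

## Setting up the test

Use the gene's native promoter and ribosome-binding site as a workable starting point. For some effectors, the constitutive lac promoter gives no rescue even late, though that rests on limited bench experience. Avoid strong overexpression plasmids, which reduce even wild-type growth in leaves.

Mix the mutant and complemented mutant separately 1:1 with wild type, at 5×10^4 cfu/ml in 10 mM MgCl2. Plate the inocula and infiltrate 200 µl into leaves. At days 4, 7 and 14, homogenize five 10-mm discs in 1 ml of 10 mM MgCl2, then plate dilutions with and without selection for the mutant. Use three replicates and repeat the experiment.

The competitive index (CI) is the output mutant-to-wild-type ratio divided by the input ratio. A late CI indistinguishable from 1 does not itself prove rescue, because a mutant's defect can become undetectable without any plasmid.

## Why rescue is late

Altered gene dosage or expression from the plasmid may prevent early rescue. Alternatively, the vector's cost may mask the benefit during rapid growth, in which case matching vectors across strains might reveal rescue sooner. Late sampling works under either explanation, although it does not show that the early defect was repaired.

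## Check and limits

In a different system, compete the complemented mutant and an empty-vector mutant separately against wild type, sample well into the population plateau, and accept rescue when the complemented CI is significantly higher. If both approach 1, that harvest is uninformative; if both stay low, test the construct's cost and try single-copy complementation or an independent knockout, which addresses second-site mutations but not polarity.

The delay is established for hopAB1 and hopI1 mutants of pathovar phaseolicola 1448a, complemented from medium-copy pBBR1MCS4 and co-infiltrated with wild type into Canadian Wonder beans. With other genes, hosts, vectors or inoculation methods, allow for a delay without counting on one. Early harvests remain valid for detecting the defect.

By default, budget the extra 7 to 10 days and sample well into the plateau before concluding that complementation has failed.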